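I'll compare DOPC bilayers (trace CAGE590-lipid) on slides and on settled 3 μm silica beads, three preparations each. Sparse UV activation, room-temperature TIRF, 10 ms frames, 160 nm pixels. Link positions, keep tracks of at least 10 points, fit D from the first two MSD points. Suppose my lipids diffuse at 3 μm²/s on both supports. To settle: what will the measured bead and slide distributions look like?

Identical analysis cancels errors only if both supports offer the same view of a moving lipid. The slide bilayer lies wholly in the evanescent field, whereas a bead dips only its bottom cap into it. For a visible depth of roughly 100–200 nm and a bead radius of 1.5 μm, that cap has a radius of about 0.55–0.75 μm.

At 3 μm²/s, a lipid moves about 0.35 μm per frame and about 1 μm over a ten-point track. Most bead molecules therefore leave view too soon, with perhaps a tenth qualifying. Although all lipids share one true D, the survivors are those that happened to take short steps or double back. Their MSD is already flattening by the second point, which, as a rough estimate, lowers the fitted slope by a third to a half. Slide tracks end mainly through bleaching, which does not select for motion.

Projection of the curved surface also shortens steps, but within this cap it costs only around 5–10% of D. If scattering illuminates more of the bead, selection weakens while the projection loss grows towards a third, so agreement would still not be restored. Motion blur and localization error mainly shift the MSD intercept and are largely absorbed if that is left free.

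The slide distribution should thus be broad and centred near 3 μm²/s. The bead distribution should contain fewer, shorter tracks and be shifted downward, to roughly 1.5–2 μm²/s depending on visible depth, with more near-zero values and a depleted fast tail. The two will overlap, but the shift will recur in every preparation and falsely suggest slower lipids on beads. Simulating diffusion on the sphere with the same illumination, linking and cutoff would give the proper baseline. Frames of 1–2 ms, if brightness permits, and a curvature-corrected step analysis that includes short tracks would reduce the bias.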